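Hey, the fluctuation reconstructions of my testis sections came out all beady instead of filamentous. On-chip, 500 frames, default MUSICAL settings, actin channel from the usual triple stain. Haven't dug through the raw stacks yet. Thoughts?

My first bet is the reconstruction, since a poorly matched MUSICAL threshold readily breaks filaments into beads. Before rerunning anything, average the 500 raw frames and play the stack, which should separate the main possibilities.

1. If the average shows continuous filaments, check pixel size, NA and emission wavelength, then sweep the threshold around the knee of the singular value plot on a small crop. Try reducing alpha from 4 to 2, as high values exaggerate uneven brightness.
2. If the same stretches stay bright or dark throughout, the illumination isn't varying enough. Widen the coupling scan to sample more mode patterns. Also register any drift and drop saturated or badly bleached frames.
3. If the average is already beady, look at bare waveguide. Dots there suggest dye aggregates or surface binding. If your triple stain includes CellMask, pairing it with phalloidin can leave bright deposits on the chip, so try an adjacent section on a separate chip without it. Otherwise, or if dots persist, block with 1% BSA and use freshly diluted, spun phalloidin.
4. If the dots are confined to tissue, compare with epifluorescence. The evanescent field reaches only about 100 to 200 nm, so patchy contact or bundles crossing that layer look punctate.

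The peritubular myoid layer makes a handy internal control, as it should give a fairly continuous outline. If beads move with the settings, don't interpret them. Second-order SOFI or the deconvolved average is a safer fallback, at some cost in resolution.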